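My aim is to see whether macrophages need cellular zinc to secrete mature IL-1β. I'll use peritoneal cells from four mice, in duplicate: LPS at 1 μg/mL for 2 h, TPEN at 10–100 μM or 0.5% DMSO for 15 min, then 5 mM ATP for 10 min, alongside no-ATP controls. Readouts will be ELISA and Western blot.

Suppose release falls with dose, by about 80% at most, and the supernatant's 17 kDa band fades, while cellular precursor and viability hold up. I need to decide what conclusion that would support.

I start with what the ELISA sees, which is IL-1β epitopes in the medium, potentially including precursor spilled by damaged cells. Could TPEN merely be reducing that leakage? Precursor would have to make up most of the signal to explain an 80% fall, and the mature band would then stay constant. Here the 17 kDa band fades too, so there really is less mature cytokine outside. That agreement also argues against TPEN interfering with the ELISA, where it is washed away before enzyme detection anyway.

Next I ask what I would see if zinc were irrelevant. Release should stay flat unless TPEN killed the cells, depleted their precursor or acted on something else. Twenty-five minutes is short for TPEN-induced apoptosis, and a loss of cells or precursor large enough to explain this effect would be obvious in the checks described.

TPEN does bind iron and copper, which I cannot formally exclude. However, little copper is freely exchangeable, and much functional iron is held in sites that resist such brief treatment, so accessible zinc is the likeliest target. Zinc-loaded TPEN would test whether an empty binding site is required, though it would not by itself prove which metal matters.

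I would conclude that brief chelation suppresses ATP-induced release of mature IL-1β from primed peritoneal cells, supporting a requirement for cellular zinc after precursor synthesis. I would leave open whether zinc is needed for cleavage or export, since either could weaken the supernatant band. Mature IL-1β accumulating in the lysates would point to export, whereas reduced caspase-1 cleavage would point to an earlier step.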